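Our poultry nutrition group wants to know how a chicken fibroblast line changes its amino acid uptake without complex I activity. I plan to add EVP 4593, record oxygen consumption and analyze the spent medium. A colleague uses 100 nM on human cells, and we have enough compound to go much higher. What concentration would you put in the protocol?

Let your fibroblasts set it. Blocking doses vary among mammalian cancer lines, so chicken cells need their own check. Run a series above and below 100 nM, and find the lowest concentration that abolishes maximal respiration under FCCP.

Don't simply add a large excess, because at 20 µM this compound slows even mouse melanoma cells lacking complex I. Compare growth with drug and vehicle in your fibroblasts and matched complex I knockouts. Adopt the concentration if only the parental cells slow. If both do, change dose or compound before collecting medium.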